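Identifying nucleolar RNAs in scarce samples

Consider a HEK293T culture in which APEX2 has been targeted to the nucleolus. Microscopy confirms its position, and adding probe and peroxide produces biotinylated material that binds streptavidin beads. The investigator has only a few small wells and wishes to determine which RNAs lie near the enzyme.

The preferred starting condition is 5 mM biotin-aniline for 30 minutes at 37°C, followed by 10 seconds of 1 mM peroxide and prompt quenching. The conventional 0.5 mM dose, inherited from proteomics, restricts RNA yield. Probe identity also matters: at 5 mM, biotin-phenol markedly increases off-target capture, while biotin-aniline remains selective and is itself well tolerated. Because evidence covers few compartments, both biotin-aniline doses should be checked by RT-qPCR. The higher is kept when target recovery increases without declining relative to recovery of a remote transcript, such as a mitochondrial mRNA.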